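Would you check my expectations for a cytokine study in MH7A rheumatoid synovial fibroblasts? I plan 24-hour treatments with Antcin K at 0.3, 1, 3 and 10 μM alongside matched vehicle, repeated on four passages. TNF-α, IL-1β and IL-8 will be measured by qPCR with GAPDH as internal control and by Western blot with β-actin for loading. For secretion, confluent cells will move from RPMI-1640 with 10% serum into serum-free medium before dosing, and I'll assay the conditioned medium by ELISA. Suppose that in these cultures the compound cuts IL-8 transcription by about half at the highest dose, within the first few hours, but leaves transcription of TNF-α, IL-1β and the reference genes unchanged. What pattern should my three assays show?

I start with the message. IL-8 mRNA is normally short-lived, so halving transcription within a few hours should bring it to about half well before harvest. For the effect to be hidden at 24 hours, its half-life would need to approach a day or more, which is unlikely even with inflammatory stabilization. Since the reference genes are unaffected, normalization should preserve the difference.

Next I wonder whether IL-8 made before the drug acts could mask the fall in secretion. The switch to fresh medium removes what has already accumulated, leaving only the early hours of undiminished output. As a rough estimate, four hours at the full rate and twenty at half would give 58% of vehicle. That softens the effect without erasing it. Serum withdrawal may shift baseline output, but the vehicle cells undergo the same change.

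I also consider detectability. IL-8 is exported quickly, so the lysate holds a small pool that should track recent synthesis but may give a faint band. Secreted TNF-α and IL-1β may be low in unstimulated fibroblasts, and IL-1β needs processing for efficient release. This could limit which measurements are quantifiable, but would not reverse the pattern.

I would therefore expect a selective fall in IL-8 across all three assays. At 10 μM, qPCR should show about half the vehicle level, or roughly one extra cycle after GAPDH normalization. The Western should show a weaker IL-8 band, approaching half, and the ELISA should give roughly 50 to 65% of vehicle. Lower doses should give smaller or undetectable reductions, though I can't derive the curve from the top dose alone. TNF-α and IL-1β should stay at vehicle levels wherever they are measurable, with IL-1β appearing mainly as its precursor on the blot, and GAPDH and β-actin should remain steady.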